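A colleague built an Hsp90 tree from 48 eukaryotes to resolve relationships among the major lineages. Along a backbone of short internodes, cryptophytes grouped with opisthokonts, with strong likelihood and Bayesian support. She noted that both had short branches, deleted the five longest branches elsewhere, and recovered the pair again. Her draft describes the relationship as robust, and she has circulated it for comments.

Checking branch lengths and deleting fast taxa is standard, but it misses groups formed because their members changed least. The remaining faster lineages may still draw together, leaving these two united by ancestral residues. Their short branches are therefore a reason to look further.

The revision needs two rankings independent of this topology. One counts each sequence's unique substitutions at nearly invariant sites. The other counts attachments of 100 random sequences, of alignment length and mean composition, each analyzed separately by parsimony with 20 random addition orders.

Above all, one deletion is too few, since extreme branches mask intermediate ones. She should prune tips or groups receiving at least 5% of attachments and repeat about four times. That threshold is heuristic, and ranks are safer once few taxa remain. She should then repeat both measures using each lineage's slowest representative.

If cryptophytes and opisthokonts stay at the bottom, particularly with the next slowest lineage as their sister, "robust" should become "indistinguishable from artifact." That would leave the relationship open for other genes, indels or introns to test.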